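How can a mutation turn up in cells that shouldn't have it? When single nuclei are genotyped from amplified transcripts, accepting every well-supported molecule with a valid cell barcode can give far too many mutants. Possibly, chimeras and barcode errors credit molecules to the wrong nucleus. A stricter analysis demands separate evidence for each molecule's identity.

The general point is that good support doesn't prove origin. Examine enough ordinary observations, and the few that are wrongly assigned may rival the real exceptions.

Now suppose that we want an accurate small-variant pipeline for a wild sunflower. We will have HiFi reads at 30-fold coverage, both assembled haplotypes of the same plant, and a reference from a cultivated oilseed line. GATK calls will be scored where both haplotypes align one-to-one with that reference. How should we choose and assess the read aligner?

Here a read's mapped position is its barcode, and the locus is its nucleus. Sunflower is full of repeats, and a wild plant probably has copies that the cultivar lacks. Their reads may be credited confidently to similar copies inside our trusted regions, giving us variation that isn't there. In divergent crops this can outweigh the cost of polyploidy, though in sunflower we must check.

You might reach for repeat-aware Winnowmap2. Yet while it matches minimap2 in humans, the sparse plant evidence gives it lower F1. So begin with minimap2 and measure the gap. And since we have no second list of barcodes, we establish origin by simulation. Generate reads from the wild assembly at 10-fold and 30-fold coverage, retain those drawing over half their bases from one-to-one regions, and compare with the unfiltered sets. If precision rebounds, try a reference containing wild haplotypes and score it afresh.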